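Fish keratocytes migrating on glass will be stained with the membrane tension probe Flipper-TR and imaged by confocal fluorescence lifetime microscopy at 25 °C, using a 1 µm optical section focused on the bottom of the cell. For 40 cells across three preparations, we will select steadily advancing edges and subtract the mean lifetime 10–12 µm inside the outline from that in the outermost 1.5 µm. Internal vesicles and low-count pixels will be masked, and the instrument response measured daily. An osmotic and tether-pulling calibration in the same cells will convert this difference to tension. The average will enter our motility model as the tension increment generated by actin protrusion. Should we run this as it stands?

Let's start with the photons. Masking vesicles and dim pixels removes the obvious contaminants, and the daily instrument response, together with subtraction within each cell, should handle drift. Holding 25 °C keeps temperature from shifting the lifetime. Keratocytes move quickly, but at roughly 0.2 µm per second, frames of a second or two aligned to the edge would preserve a 1.5 µm band.

Now, what does that optical section contain? The lamellipodium is only about 0.1–0.2 µm thick, so at the edge we collect the upper and lower membranes together. At 10–12 µm inside, we may well be under the cell body, where the upper membrane rises out of the section. We could be subtracting mostly bottom membrane from an equal mixture of top and bottom.

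That would be harmless if the two read alike. But the glass also provides adhesion, which can reorganise the membrane against it, and Flipper-TR responds to lipid packing, whatever causes it. Composition and order can shift its lifetime by tenths of a nanosecond, quite enough to rival a tension signal. The outermost band also contains a sharply curved rim and may have its own lipid mixture. So we could get a reproducible difference even at uniform tension.

Does the calibration rescue us? It tells us how lifetime changes when we perturb the whole cell's tension. It doesn't tell us whether two regions have the same lifetime at the same tension. Any offset between them would simply be converted into tension units, and forty cells would make that error more precise. A real gradient is plausible in a moving cell, but this subtraction can't isolate it.

We need to see what remains when pushing stops. An offset from geometry or adhesion should persist initially, while a protrusion-driven gradient should relax quickly. Lipids could redistribute too, so the measurement needs to be prompt.

So I wouldn't run it as it stands. I'd place the inner region within the thin lamellipodium, so both regions include both membranes, and remeasure the same cells immediately after acutely arresting actin polymerisation, before their shape changes. Only the part of the difference that disappears should enter the model, as an estimate of the protrusion-dependent tension difference between those regions.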